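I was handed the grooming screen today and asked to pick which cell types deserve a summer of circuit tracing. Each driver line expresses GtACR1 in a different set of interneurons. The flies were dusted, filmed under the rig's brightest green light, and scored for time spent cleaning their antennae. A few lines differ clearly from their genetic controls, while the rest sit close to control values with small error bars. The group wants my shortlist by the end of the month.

I should retest the negative lines in dimmer light before dropping any. A behavioral effect of silencing can show at low intensity and disappear at maximum, so even these tight nulls could hide cells worth tracing. Nobody knows how often that happens. I will run each line at 1, 5, 20 and 100 percent, with its own genetic controls at each setting, and estimate experimental minus control grooming with intervals corrected for multiple comparisons. Any effect that repeats in new flies earns a place on the shortlist. Until then, I will mark those lines as unresolved.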